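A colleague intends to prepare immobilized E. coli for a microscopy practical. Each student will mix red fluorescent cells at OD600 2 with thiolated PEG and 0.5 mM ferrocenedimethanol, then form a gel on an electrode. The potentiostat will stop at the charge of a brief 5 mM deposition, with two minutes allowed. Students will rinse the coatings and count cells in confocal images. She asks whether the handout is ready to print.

The handout needs a different concentration. At 0.5 mM, students will watch the charge climb while hardly any cell-laden layer grows. Reaching the charge of a 5 mM run does not reproduce its gel when live E. coli are present. Entrapment is still weak at 2 mM and is strong at 5 mM. Halving the cell density to OD600 1 will not fix this.

Write the recipe with 5 mM ferrocenedimethanol and 50 mg/mL 4-arm thiolated PEG in pH 7.4 phosphate buffer. On indium tin oxide at +0.8 V, a minute gives roughly 60 µm. Give everyone the same wait between loading and deposition, because cells settling onto an electrode can change the trapped-cell signal severalfold.

If she wants a leaner recipe, she should test it before the class. She can deposit it and the 5 mM mixture to equal charge with her own cells, rinse, and compare thickness and cell signal in confocal stacks. Unless it matches on both, she should print the handout with 5 mM.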